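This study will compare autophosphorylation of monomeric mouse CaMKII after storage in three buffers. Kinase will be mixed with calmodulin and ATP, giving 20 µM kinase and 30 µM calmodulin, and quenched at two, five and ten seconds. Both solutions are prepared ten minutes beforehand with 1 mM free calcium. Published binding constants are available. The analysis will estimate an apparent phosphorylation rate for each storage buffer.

Equilibrium estimates of calmodulin loading can greatly overpredict phosphorylation when calcium is limiting and the reaction lasts only seconds. Here, calmodulin has already equilibrated with 1 mM free calcium, and mixing maintains that level. Both lobes are essentially full from the start, so the usual equilibrium treatment is appropriate.

We will calculate the fully loaded fraction with the Adair-Klotz equation, f = K1K2K3K4c⁴/(1 + K1c + K1K2c² + K1K2K3c³ + K1K2K3K4c⁴), where c is free calcium and K1 through K4 are stepwise association constants. We expect f to be close to one. Multiplying it by 30 µM gives the calmodulin available to bind kinase.

Only this form will enter the model of kinase binding, subunit pairing and phosphorylation. We will fit the phosphorylation rate to each background-corrected time course, starting from 1 per second and using the same binding and pairing constants for all buffers. We will inspect the residuals and report apparent rates and their ratios, with confidence intervals based on independent preparations.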